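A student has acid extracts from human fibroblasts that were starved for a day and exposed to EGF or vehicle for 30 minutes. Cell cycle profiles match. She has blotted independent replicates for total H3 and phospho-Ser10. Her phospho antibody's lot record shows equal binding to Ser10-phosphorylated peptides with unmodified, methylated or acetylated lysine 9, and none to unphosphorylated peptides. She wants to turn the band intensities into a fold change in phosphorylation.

Start with what produces a band. Let L be the amount of H3 loaded, d the fraction of tails carrying both phosphoserine 10 and dimethyl lysine 9, and u the fraction phosphorylated at serine 10 without that neighbor. Within the linear range, the background-corrected intensity is

P = L(au + bd),

where a and b describe how efficiently the antibody detects each form.

Trouble arises when b is near zero, as it is for many Ser10 antibodies. An EGF response confined to d then goes unseen, and a separate H3K9me2S10ph antibody is needed. Here, however, the lot record shows that b equals a. The expression reduces to

P = La(u + d).

Her band already counts both forms. The total H3 band is T = cL, with c another detection constant, so

R = P/T = (a/c)(u + d).

Loading has canceled. Dividing R by its vehicle mean also cancels a/c, leaving the fold change she wants. The ordinary analysis follows directly.

1. Confirm with an extract dilution series, on BSA-blocked membranes, that both antibodies respond linearly at the amounts loaded. The cancellations fail if either band is saturated.
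2. Subtract local background from every band.
3. Compute R for each sample, using total H3 because these are acid extracts.
4. Compute fold change as R divided by the mean R of vehicle samples on the same blot.
5. Summarize the independent cultures with a mean and confidence interval.

The matching cell cycle profiles make a difference in mitotic cells an unlikely explanation for any rise. If the ratio is near one with a narrow interval, she can report no appreciable bulk change at 30 minutes, although individual promoters could still respond. Results for this response differ among laboratories, so she should check a time course before extending the conclusion. Her present antibody will serve for that as well.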